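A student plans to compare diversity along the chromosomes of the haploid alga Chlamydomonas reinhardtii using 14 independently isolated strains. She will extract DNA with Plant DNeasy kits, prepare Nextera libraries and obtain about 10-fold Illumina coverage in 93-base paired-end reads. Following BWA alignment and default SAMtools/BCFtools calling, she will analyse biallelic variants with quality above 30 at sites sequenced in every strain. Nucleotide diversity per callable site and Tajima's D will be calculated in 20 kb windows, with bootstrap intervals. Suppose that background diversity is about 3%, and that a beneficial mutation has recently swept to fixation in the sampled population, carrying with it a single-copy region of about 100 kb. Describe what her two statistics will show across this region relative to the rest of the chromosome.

A recent sweep should leave a deep trough in diversity across roughly five consecutive windows. Tajima's D should be negative there, because the few variants that have arisen or recombined onto the swept haplotype will mostly be rare.

Could the quality cutoff distort this? A score of 30 nominally means a one in a thousand chance that a call is false, and most calls score far higher. Even a generous rough allowance of one false difference per 10,000 bases adds only 0.01% to diversity, against a background of 3%, so errors cannot fill the trough. They would mostly be singletons, making D somewhat more negative within it. Losing true variants is also a small effect, since about ten reads from a haploid strain usually give a confident call, and the same filter applies along the whole chromosome.

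The expected pattern therefore holds. Diversity will fall far below 3% and recover on either flank, while D will dip below its background value, with noisier estimates in the central windows where few sites vary.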